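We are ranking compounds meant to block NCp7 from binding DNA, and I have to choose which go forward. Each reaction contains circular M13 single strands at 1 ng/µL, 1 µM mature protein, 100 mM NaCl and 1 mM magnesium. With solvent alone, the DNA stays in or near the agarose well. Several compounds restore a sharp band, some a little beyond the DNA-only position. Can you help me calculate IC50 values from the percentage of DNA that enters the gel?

Hold off on fitting, because DNA entering the gel may still be bound. NCp7 compacts individual circles so that they overtake free DNA. Your farther-running bands suggest compounds that stop aggregation while leaving substantial binding, and your score would count them as complete inhibitors.

Your DNA supplies about 3 µM nucleotide, so you have one protein per three nucleotides, an excess that promotes aggregation. Retitrate around 0.30–0.38 µM, or one per 8–10, and choose the fastest sharp band as your uninhibited control. Keep the salts and DNA concentration, and incubate at pH 7.4 and 37 °C for 30 minutes.

Run each dose series beside that control, free DNA and DNA with compound alone. Inhibition should move the band back towards the free position. From migration distances, calculate remaining compaction as (sample − free)/(uninhibited − free), and score smeared lanes separately.

Fit the dose giving 0.5 and label it an apparent IC50 for compaction. Distance need not track occupancy, and an unshifted band does not prove protein release, so confirm your leading compounds with an independent binding assay.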